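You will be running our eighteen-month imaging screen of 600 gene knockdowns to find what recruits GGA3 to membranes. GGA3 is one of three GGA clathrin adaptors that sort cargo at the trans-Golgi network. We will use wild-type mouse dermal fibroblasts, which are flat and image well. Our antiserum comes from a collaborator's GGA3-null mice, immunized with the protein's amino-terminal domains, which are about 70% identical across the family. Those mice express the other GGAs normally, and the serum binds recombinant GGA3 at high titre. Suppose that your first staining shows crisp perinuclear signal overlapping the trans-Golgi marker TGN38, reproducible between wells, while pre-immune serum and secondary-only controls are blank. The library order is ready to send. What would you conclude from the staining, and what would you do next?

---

The screen will record perinuclear fluorescence after each knockdown. For that to measure GGA3 recruitment, the signal must come from immunization-induced antibody, at the right compartment, bound to GGA3 itself.

Blank pre-immune and secondary-only wells argue against pre-existing reactivity and mouse-on-mouse background. TGN38 overlap supports the location, and agreement between wells shows precision. Identity is less secure. GGA1 and GGA2 occupy the same compartment and share about 70% of the immunizing domains, so antibodies recognizing them would pass every one of these checks. High titre against recombinant GGA3 shows neither exclusivity nor recognition of the endogenous protein after fixation.

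The strongest counterargument is tolerance. The immunized mice express GGA1 and GGA2, which might confine their response to surfaces unique to GGA3. However, these are cytosolic proteins, largely hidden from developing B cells, and B cell tolerance to such proteins is often incomplete. Restraint depends heavily on the absence of T cell help. In a null mouse, peptides unique to GGA3 are foreign and can supply that help to any B cell that takes up the immunogen, including one binding a shared surface. The origin of the serum therefore does not guarantee specificity.

Cross-reaction remains a substantial risk, though it has not been shown. If the relatives supply much of the signal, a knockdown that displaces only GGA3 could barely change the score. Shared recruiters such as Arf proteins would still emerge as hits, making the screen look healthy while it missed the selective factors for eighteen months.

The staining establishes a reproducible trans-Golgi antigen, probably one or more GGAs, and cannot yet be assigned to GGA3. The order should wait while dermal fibroblasts from the collaborator's null mice are stained beside wild-type cells, using the screen's fixation, dilution and imaging settings. A blot would not substitute, because it presents different epitopes. If the perinuclear signal falls to background in null cells, send the order. If it persists, replace the reagent with one that passes that same comparison first.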